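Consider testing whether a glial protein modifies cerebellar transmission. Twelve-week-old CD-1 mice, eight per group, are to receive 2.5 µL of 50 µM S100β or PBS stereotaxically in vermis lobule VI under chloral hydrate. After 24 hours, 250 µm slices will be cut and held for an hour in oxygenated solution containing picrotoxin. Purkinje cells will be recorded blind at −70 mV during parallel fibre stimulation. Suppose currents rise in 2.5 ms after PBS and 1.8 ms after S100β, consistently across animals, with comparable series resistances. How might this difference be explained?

The recordings come only a day after a needle and 2.5 µL of fluid entered the cerebellar cortex, so some swelling and glial reaction are likely. Could that injury account for the change in rise time? It would have to differ systematically between the groups, yet both receive the same anaesthetic, surgery, volume and recovery period. The PBS value may differ somewhat from that of an untouched mouse, but it is the right baseline for asking what adding S100β does. Chance variation in damage would add scatter and is unlikely to give a consistent shift across eight animals per group.

The 0.7 ms shortening, about 28%, is therefore reasonably attributed to S100β. Comparable series resistances argue against a difference in electrode filtering, picrotoxin removes overlapping GABA-A currents, and blind recording guards against biased cell selection.

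The rise of a parallel fibre current depends on how quickly the synaptic conductance develops and on how much the dendrites smooth it on its way to the soma. S100β could affect either. It binds calcium and can signal through the receptor RAGE, and 24 hours is long enough for changes in both neurons and Bergmann glia. At the synapse, more synchronous glutamate release, faster AMPA receptor kinetics or reduced spillover would bring the peak forward. In the Purkinje cell, shorter dendrites or a shift of active inputs towards the soma would reduce filtering and have the same effect.

Rise time alone does not choose among these. Paired-pulse ratios would probe release, quantal current kinetics would help separate release timing from postsynaptic changes, and capacitance transients with cell fills would reveal altered dendrites. The supported conclusion is that S100β exposure speeds the rise of parallel fibre currents recorded at the Purkinje soma, through faster synaptic activation, less dendritic filtering or both.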